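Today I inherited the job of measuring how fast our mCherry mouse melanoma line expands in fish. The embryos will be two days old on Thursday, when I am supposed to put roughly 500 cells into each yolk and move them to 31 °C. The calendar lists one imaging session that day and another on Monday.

Monday could be too late. B16 melanoma can approach double its starting burden in three days, then crash at 5 to 6 days post-fertilization. Dexamethasone prevents this, hinting at host immunity. But labs differ, and my cells might rise, idle, or fade in yolk while growing happily elsewhere. I will therefore try yolk and perivitelline injections side by side and measure total area times mean intensity every day. If a peak emerges, I will fix that day and report peak/start and final/peak. If none does, I will report final/start.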